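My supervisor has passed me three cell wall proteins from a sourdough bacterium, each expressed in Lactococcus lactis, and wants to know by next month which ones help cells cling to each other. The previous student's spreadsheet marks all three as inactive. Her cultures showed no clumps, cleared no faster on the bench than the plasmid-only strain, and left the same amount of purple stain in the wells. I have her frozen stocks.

I can't accept "inactive" yet. Her tests required sticking in suspension or to a well, whereas these proteins might grip only once cells are squeezed together.

I'll match all four cultures at OD600 0.5, centrifuge equal volumes for five minutes at 3,200 × g, and move the tubes straight to a 33 rpm roller without decanting or resuspending. Sampling the upper liquid over two hours will show how quickly each pellet sheds cells. Any strain whose OD consistently climbs more slowly than the control's across three independent runs stays on my list.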